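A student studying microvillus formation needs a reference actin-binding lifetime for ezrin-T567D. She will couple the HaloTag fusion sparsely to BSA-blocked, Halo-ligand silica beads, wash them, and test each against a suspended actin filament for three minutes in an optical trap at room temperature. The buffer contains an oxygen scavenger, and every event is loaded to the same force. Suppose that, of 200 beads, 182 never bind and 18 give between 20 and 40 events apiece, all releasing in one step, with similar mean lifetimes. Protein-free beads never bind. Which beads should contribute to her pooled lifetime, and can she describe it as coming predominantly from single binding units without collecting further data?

The fusion first distributes among the beads and attaches covalently, after which washing removes uncoupled protein. Transfer between beads during the assay is therefore unlikely. Protein-free beads never bind, so the blocked surface is not a plausible source of the events. Inactive or inaccessible ezrin goes uncounted, but it also contributes no lifetimes.

At the trap, 18 of 200 beads are active, or 9%. For random loading, the mean number of accessible, active units per bead is −ln(0.91), about 0.094. The fraction of active beads carrying exactly one is then 0.094 × 0.91 / 0.09, or about 95%. Roughly one of the 18 might carry two, and those would still have to sit close together to engage the filament simultaneously.

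This estimate would mislead if single units usually escaped detection and only rare clusters registered. The observations give little support to that reading. Counts are either zero or 20 to 40, with no trail of marginal binders, so three minutes separates the classes cleanly. Variable clusters would tend to give differing lifetimes or stepwise release, and neither appears. A tightly associated dimer releasing as one cannot be excluded, but it would still be a single binding unit, which is the claim being made.

At pooling, the 182 silent beads supply no durations, although they belong in the active-fraction denominator. The others supply 360 to 720 events at one force, with no bead contributing more than twice as many as another. Removing the busiest beads would discard data without evidence that they differ.

She should pool the events from all 18 active beads and describe the lifetime, at the stated force, as coming predominantly from single binding units. The 9% active fraction, one-step releases and agreement among beads support that description with high confidence. No further data are needed.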